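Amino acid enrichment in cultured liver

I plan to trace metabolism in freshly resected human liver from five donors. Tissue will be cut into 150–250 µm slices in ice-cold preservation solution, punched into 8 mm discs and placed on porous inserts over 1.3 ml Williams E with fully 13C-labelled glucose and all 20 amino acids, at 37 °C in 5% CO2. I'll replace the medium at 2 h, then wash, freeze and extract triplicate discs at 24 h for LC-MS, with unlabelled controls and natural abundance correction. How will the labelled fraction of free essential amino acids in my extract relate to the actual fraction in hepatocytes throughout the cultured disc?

Let's sit inside a hepatocyte at the centre of the disc. Blood flow has stopped, we have been chilled, and now we warm up and our transporters resume exchanging amino acids. Does label reach us? The disc is 8 mm wide, but we are only 75–125 µm from a face. Even allowing for diffusion several times slower than in water, amino acids arrive within roughly minutes. To leave us unlabelled, delivery would have to take hours or consumption would have to exhaust the supply on the way. Neither is likely with this thickness and roughly 10 µl of tissue over 1.3 ml of medium. Oxygen has less margin, but thin slices near the gas phase make a large dead core unlikely.

Meanwhile, we keep breaking down old protein and releasing unlabelled amino acids. The 2 h change removes much of the initial unlabelled pool, but proteolysis continues. That dilution really is part of our free pool, so the extract should report it.

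Finally, we are washed. Leftover medium would raise apparent enrichment, while a long, warm wash would let labelled amino acids escape as proteolysis continues. A quick, cold rinse followed by immediate freezing should keep both effects small.

We should therefore expect the extract's labelled fraction to be a good approximation of the average in hepatocytes throughout the disc, since they make up most of its cell volume. It should be high but below that of the fresh medium, mainly because of protein turnover, with only modest differences between surface and centre.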